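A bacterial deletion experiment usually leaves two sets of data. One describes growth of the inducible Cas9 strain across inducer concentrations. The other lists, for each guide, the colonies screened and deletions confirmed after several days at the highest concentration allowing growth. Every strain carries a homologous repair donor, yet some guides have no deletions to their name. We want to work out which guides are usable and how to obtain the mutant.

A deletion colony requires cutting, repair from the donor, and survival. Cutting depends on both guide strength and Cas9 supply, so scarce Cas9 can make a weak guide look inactive. Growth curves seem to forbid more inducer, but they describe continuous expression. Cells can survive several times the arresting concentration briefly and recover once it is withdrawn. This suggests separating induction from growth.

1. Choose about five times the arresting concentration, below what the Cas9-free parent tolerates.
2. Grow the strain with selection and without inducer.
3. Wash, then induce in fresh medium for one generation. For copper-induced Myxococcus xanthus, use 200 µM for four hours. Drop selection for any marker that repair removes.
4. Plate without inducer. M. xanthus needs soft agar and five to seven days.
5. If repair removes the donor's resistance marker, patch colonies with and without that antibiotic. Confirm sensitive colonies by sequencing and by PCR from outside the homology arms.

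The screening effort follows from sampling. At deletion frequency p, the chance that n colonies contain none is (1 − p)^n, approximately exp(−np). Setting this to 5% gives n ≈ 3/p, or 300 colonies at 1%. An empty screen therefore only bounds the frequency below about 3/n under that induction. Retest with a pulse before rejecting the guide or changing its promoter.

Support for pulsing is thin, and these settings are not proven optima. Compare a few pulse concentrations with uninduced and mildly induced controls, record survival and confirmed deletions, and take the best frequency that leaves enough colonies.

Some guides may still fail, and predicted spacer pairing energy is only a tiebreaker among them. Expect no benefit if the inducer itself is toxic, the promoter is saturated, or repair is limiting. Where mild induction already works, pulsing mainly saves time.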